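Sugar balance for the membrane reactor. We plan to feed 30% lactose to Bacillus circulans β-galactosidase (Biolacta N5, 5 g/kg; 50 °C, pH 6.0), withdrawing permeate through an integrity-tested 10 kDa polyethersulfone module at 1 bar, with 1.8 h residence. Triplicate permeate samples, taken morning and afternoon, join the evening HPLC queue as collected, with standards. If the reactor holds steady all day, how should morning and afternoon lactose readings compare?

Morning samples wait perhaps six hours longer than afternoon samples, so any enzyme in the permeate would preferentially lower their lactose. However, the active forms of this enzyme are roughly 90 to 200 kDa, far above the 10 kDa cutoff, and the module is integrity-tested. If activity at room temperature is roughly a fifth of that at 50 °C, six extra hours equal about 1.2 reactor hours at full enzyme concentration. Even 1% passage would add under 1% of the enzyme exposure received during the 1.8 h residence. A clear bias would require leakage approaching 10%, which is implausible for an intact module.

Crystallisation is the other time-dependent loss. The 30% feed exceeds lactose's room-temperature solubility of roughly 16 to 18% by weight, but conversion of around 40% or more would leave the permeate near or below that limit. Slight supersaturation in a particle-free solution containing other sugars is unlikely to yield crystals within a working day.

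Morning and afternoon lactose readings should therefore agree within ordinary dilution and HPLC precision, roughly a few percent, with both well below the feed. Ultrafiltration effectively stops the reaction by removing the enzyme, so capped samples can join the queue as planned.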